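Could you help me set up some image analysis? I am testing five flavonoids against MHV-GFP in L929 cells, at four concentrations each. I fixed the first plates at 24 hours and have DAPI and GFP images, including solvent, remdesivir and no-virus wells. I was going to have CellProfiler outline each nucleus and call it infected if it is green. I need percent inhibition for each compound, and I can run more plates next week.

Your pipeline needs a way to recognise infected cells that are no longer green. MHV fuses L929 cells, and the syncytia quickly lose GFP as they die. At 24 hours, some can remain as dark clusters of nuclei, which you would call uninfected. Your solvent wells probably contain the most, so a useful flavonoid could appear inactive.

1. Segment nuclei in DAPI, checking that the size filter keeps big clumps.
2. Build a syncytium mask from those nuclei alone. This is the most important change. Group near neighbours with SplitOrMergeObjects and filter the groups by area or nuclear count.
3. Mark some syncytia by hand, including dark ones. Adjust the cutoffs until these are found and equally crowded no-virus wells yield almost none.
4. Make a separate GFP mask, thresholded against the no-virus wells.
5. Export nuclear count, GFP area, syncytium count and syncytium area, all divided by imaged area. For one summary value, take the fraction of nuclei in either mask, without double counting. If packed nuclei cannot be resolved, use DAPI-positive area throughout.
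6. Convert each infection measure to percent inhibition with 100 × (solvent − flavonoid) / (solvent − no virus), using control means from the same plate.
7. Overlay the masks to see what share of syncytia lack GFP in each condition. There is no established size for this error, so you need your own check.

Remdesivir should lower both GFP and syncytia and preserve nuclei, and so should any convincing flavonoid. A dim well full of syncytia points to advanced infection or quenching. A dim well with few nuclei points to toxicity or detachment, and clustering cannot recover cells that have washed away.

Next week, add flavonoid-only wells to rule out drug-induced clumping. Also follow GFP, brightfield and Annexin V over time, then fix future plates at or just before the GFP peak.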